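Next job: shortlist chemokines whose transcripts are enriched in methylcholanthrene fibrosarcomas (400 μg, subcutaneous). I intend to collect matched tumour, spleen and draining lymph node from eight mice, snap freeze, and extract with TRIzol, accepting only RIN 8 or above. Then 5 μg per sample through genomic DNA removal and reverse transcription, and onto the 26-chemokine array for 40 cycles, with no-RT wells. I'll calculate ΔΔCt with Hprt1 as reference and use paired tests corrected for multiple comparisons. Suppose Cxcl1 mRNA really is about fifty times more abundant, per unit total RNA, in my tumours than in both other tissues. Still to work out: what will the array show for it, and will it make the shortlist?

A fiftyfold enrichment is about 5.6 cycles, so I need to ask what could consume that margin. Hprt1 may differ between a proliferating sarcoma and lymphoid tissue, but roughly two- or threefold per unit RNA is plausible, or 1 to 1.6 cycles. Even threefold higher Hprt1 in tumour would leave about seventeenfold enrichment. Erasing the result would require a shift approaching fiftyfold, which is implausible and would be obvious in the raw Ct values at equal input.

Could template run short? Spread over at most about a hundred wells, 5 μg gives roughly 50 ng of RNA equivalent or more per well. I would guess Hprt1 will appear in the low twenties, tumour Cxcl1 in the low to middle twenties, and lymphoid Cxcl1 near 30, comfortably within 40 cycles. If the lymphoid signal approached the detection limit, the fold change would become a lower bound while the direction stayed clear.

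I expect Cxcl1 to show a ΔΔCt of about −5 to −6 against both spleen and lymph node, or roughly fiftyfold enrichment, give or take a factor of two or three from the reference. With eight matched sets, that should comfortably survive correction across 26 chemokines, and Cxcl1 will make the shortlist.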